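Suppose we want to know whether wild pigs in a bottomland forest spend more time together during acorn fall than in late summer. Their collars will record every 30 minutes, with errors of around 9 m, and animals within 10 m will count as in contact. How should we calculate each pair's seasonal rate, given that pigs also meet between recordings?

Take N half-hours shared by a pair, of which R show contact in the fixes. The raw rate is R/N.

To reach the unobserved minutes, fit each pig a continuous-time correlated random walk, and count a half-hour whenever any predicted minute shows contact. This adds G windows. Because predictions replace the recorded positions, it can also drop L windows. Hence:

Interpolated rate = (R + G − L)/N.

Assuming that interpolation only adds contacts sets L to zero. Yet L exceeds G for some group-mates in at least one wild pig population, even while more pairs register contact. Pooling can hide this, so calculate (G − L)/N for each pair and season.

A negative value could reflect unequal scoring. Equalize fixes, timestamps, threshold, time tolerance and daily denominator for a few affected high-contact pairs, then recount L. If it nearly disappears, use the consistently scored interpolated rates. If it persists, report the acorn-season change using both R/N and (R + G − L)/N.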